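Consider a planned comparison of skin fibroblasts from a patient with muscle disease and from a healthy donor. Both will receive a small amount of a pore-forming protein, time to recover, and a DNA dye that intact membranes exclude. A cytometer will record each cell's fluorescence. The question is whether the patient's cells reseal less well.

Most people would count everything below the trough, V, as repaired. But fluorescence equals background plus admitted dye. If untreated cells extend up to U, cells between U and V have admitted dye and still pass. Therefore:

Overlooked fraction = fraction below V − fraction below U.

In mouse fibroblasts, such cells most likely have not finished sealing. Expect them in human cells too, but check, because laboratories get differing results. Calculate both fractions for each donor at three or four doses, since a weak wound alone can hide a difference. If V overlooks shifted cells, try U first, and adopt it if it reproducibly separates the donors where V cannot.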